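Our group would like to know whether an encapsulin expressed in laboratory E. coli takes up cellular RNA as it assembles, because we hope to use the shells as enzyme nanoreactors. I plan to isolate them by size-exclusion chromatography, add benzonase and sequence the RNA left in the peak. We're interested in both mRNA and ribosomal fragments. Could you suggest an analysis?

Add an empty-vector culture before you run the column, because the analysis rests on it. When reovirus is purified from mouse cells, host RNA shows up after benzonase even in fractions with no capsids. That may or may not carry over to your column, but it makes digestion alone an unsafe basis for claiming uptake.

Grow and induce both strains in replicate, harvest equal cell numbers, and keep lysis, chromatography and digestion identical. Collect the same elution window from the control even if it has no peak, and sequence both.

Thresholds used for reovirus are worth trying here. Have edgeR consider genes that top 1 count per million (CPM) in at least two libraries. Select those with adjusted p < 0.01, a shell-to-control ratio of eight or more, and an average log2 CPM above 0.5 among shell libraries. Follow with RT-qPCR on matched volumes of the two eluates. Expressing encapsulin could create background that the control lacks, so sequence total RNA from each strain at harvest and see whether your hits are just upregulated.

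Shells that engulf RNA at random could give the same read proportions as a nearly clean control, so your ribosomal question needs a measurement of amount. Dialyse both eluates, from equal cell numbers, and incubate equal volumes with 1 U/µL benzonase at 37 °C for 1 h. End the reaction with EDTA and spike in a recovery standard at extraction. Assay 16S rRNA by RT-qPCR, including an extraction blank and no-RT controls. Should the control contain much more than the blank and come within two cycles of the shells, roughly fourfold, background can explain a good deal of the rRNA. If it doesn't, the control cannot account for that RNA, and its location needs testing directly.

Book the column for both strains, and take forward as candidates the RNAs enriched over the empty-vector eluate.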